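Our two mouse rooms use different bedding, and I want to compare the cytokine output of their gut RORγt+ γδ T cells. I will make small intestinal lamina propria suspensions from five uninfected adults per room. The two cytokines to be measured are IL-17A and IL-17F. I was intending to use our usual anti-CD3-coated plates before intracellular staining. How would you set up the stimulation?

Your usual plates suit this job. Standard stimulation misleads in these cells when the question concerns IFN-γ, which is negligible with anti-CD3 or PMA/ionomycin alone but appears when IL-23 precedes PMA/ionomycin. Your readouts are IL-17A and IL-17F, and anti-CD3 is sufficient to detect both.

Coat the wells with anti-CD3 at 5 μg/ml and culture the suspensions on them for 3 hours with monensin. Then stain as you normally do, and compare the percentages of live RORγt+ γδ T cells positive for each cytokine between the two rooms.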